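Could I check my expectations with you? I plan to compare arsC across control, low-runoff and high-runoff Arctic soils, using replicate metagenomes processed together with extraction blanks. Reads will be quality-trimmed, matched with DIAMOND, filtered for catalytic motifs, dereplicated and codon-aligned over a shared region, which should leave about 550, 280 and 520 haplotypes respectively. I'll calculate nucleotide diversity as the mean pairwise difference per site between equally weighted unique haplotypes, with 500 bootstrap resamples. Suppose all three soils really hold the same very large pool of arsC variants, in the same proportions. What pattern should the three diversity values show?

The low-runoff set stands out, with 280 haplotypes against more than 500 in each of the others, so could that alone lower its diversity? It would if you were counting variants or segregating sites, since those accumulate with sampling. But you're averaging differences over pairs, and a random pair differs by the same expected amount whether it comes from a small sample or a large one. Dereplication could add some depth dependence, because deeper sampling gives rare variants more relative weight. For that to matter, though, a few common variants would have to be recovered repeatedly and differ systematically from the rest. With a few hundred drawn from the same very large pool, I'd expect little effect.

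So the three values should be approximately equal, with no systematic ordering and no expected dip in the low-runoff soil. The smaller set just costs you precision. If you bootstrap over haplotypes, its interval should be roughly 1.4 times as wide, the square root of 550/280, and the three intervals should generally overlap.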